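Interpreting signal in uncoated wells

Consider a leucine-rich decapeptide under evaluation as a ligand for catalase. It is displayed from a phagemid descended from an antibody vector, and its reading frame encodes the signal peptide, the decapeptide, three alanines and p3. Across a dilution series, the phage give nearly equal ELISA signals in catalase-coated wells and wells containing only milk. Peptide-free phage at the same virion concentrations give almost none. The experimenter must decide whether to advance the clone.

Background can misrepresent a hydrophobic peptide when it is joined to p3 through an antibody vector's long stretch of tags and spacers. That combination can stick even when control phage are clean, and it calls for retesting on a minimal spacer. Here the peptide already sits three alanines from p3, so there is no long linker to remove, and the ordinary reading holds. Score the clone as nonselective in this assay and advance other candidates. If the source of the background matters, compare bare plastic, milk and a different blocker.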